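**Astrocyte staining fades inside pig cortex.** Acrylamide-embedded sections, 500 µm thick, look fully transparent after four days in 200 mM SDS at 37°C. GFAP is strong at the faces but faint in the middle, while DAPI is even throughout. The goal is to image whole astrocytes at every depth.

Try shorter clearing on fresh sections. Comparable mouse tissue labels best after one to two days and less deeply by three, probably from epitope damage, so more SDS may worsen matters.

Clear for one, two or three days, stain for 18–24 hours and image identically. Plot mean intensity inside the GFAP mask minus mean intensity outside against depth. Choose the time that stays above half-maximum deepest without sacrificing brightness, regardless of transparency. Reports from different laboratories conflict, so confirm central labeling in your pig tissue after full staining.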